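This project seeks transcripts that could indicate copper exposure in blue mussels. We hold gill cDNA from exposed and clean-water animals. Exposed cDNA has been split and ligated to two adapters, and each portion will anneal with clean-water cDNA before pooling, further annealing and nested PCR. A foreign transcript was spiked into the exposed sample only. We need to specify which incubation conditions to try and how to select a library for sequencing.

Pair any long first hybridization with a rise in PEG from 5% to 15% for the second. Longer annealing removes shared sequences better, but it also uses up the single strands needed to make hybrids with both adapters. Unless added PEG accelerates their pairing, the result can be no library at all. A time course in constant buffer would therefore misleadingly favor short incubations.

We will cross first steps of 8, 18 and 45 hours with second steps at 5% and 15% PEG. Each portion will contain 10 ng of tester and 600 ng of driver in 5 µl at 68 °C. Portions will be pooled without denaturation, and the 15% arms will receive 2.5 µl of 55% stock. All will anneal for 24 more hours.

We will first score whether product forms, without adding cycles to salvage blank reactions. Quantitative PCR will then compare each library with starting cDNA. The spike should rise, while abundant and rare shared transcripts should settle at similarly low, detectable levels. We will sequence the most enriched condition that amplifies reliably.

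These timings rest on limited mammalian evidence, so the grid will establish where mussel cDNA fails.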